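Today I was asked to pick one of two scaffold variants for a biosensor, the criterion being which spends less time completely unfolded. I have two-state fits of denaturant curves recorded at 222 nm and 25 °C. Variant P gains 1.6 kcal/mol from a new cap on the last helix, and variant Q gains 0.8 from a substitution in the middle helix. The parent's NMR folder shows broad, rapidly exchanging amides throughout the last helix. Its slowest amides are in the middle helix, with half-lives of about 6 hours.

I will recommend Q provisionally and ask for a core exchange measurement before we commit. Sorting by fitted energy would favor P, but its cap acts on a segment that already frays. Ellipticity responds to that segment whether or not the core benefits, so much of P's apparent advantage could be local. Q alters the structure that opens last, and I have no reason to discount its number.

My forecast is therefore about fourfold slower core exchange for Q and little change for P, whose nominal fifteenfold is a best case.

I need all three proteins in the same D2O buffer, checked for dimers, with shared time points packed between 1.5 and 18 hours. Extra points at three and ten days will catch strong slowing. I want rates within 5%. Provided EX2 holds, I will rank by RT ln(PF_variant/PF_parent) at the best-protected amides, where PF is intrinsic rate divided by observed rate.

Quick early spectra should show whether P mainly protects its own helix. My forecast rests on narrow evidence, so if P's core proves slower, P wins.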